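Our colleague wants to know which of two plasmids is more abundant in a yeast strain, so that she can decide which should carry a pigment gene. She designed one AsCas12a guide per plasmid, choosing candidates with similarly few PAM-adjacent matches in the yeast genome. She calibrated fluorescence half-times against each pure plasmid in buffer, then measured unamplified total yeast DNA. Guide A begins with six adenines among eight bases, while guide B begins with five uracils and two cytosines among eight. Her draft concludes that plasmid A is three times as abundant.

Guide B has a uracil-rich seed, guide A has an adenine-rich one, and both were calibrated without the yeast DNA that surrounds their targets. That combination could produce the apparent difference in abundance.

Cas12a loses time at decoys, which carry both a PAM and a matching seed. Matching the decoy counts does not match the delays, because time spent at each site also matters. Slowdowns can differ severalfold at equal counts. Purine-rich, low-GC seeds tend to be slowed least and uracil-rich seeds most. A buffer calibration would interpret B's extra delay as less plasmid.

I would ask for the following before she chooses a vector.

First, she should list other guides for plasmid B and calculate the purine, GC and uracil fractions of the first eight spacer bases beside the PAM, reading the guide strand. Whole-spacer GC hides these features. She should prefer roughly five or more purines, then low GC coming mainly from adenine. Decoy counts remain an additional check, especially for abundant repeats.

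Second, she should run both original guides and the replacements in triplicate at a fixed target concentration, with and without DNA from plasmid-free yeast at the working concentration. After subtracting matching no-target controls, she should find the time to half of the plateau and calculate r = (half-time with background) / (half-time without background). A larger r for B would show that her comparison was biased.

Third, she should select guides with short half-times in background, rebuild both standard curves in that same background, and measure the extracts again.

Composition cannot supply a correction factor. The trend rests on limited evidence from random DNA and nanomolar target, has exceptions, and may differ in an AT-rich genome such as yeast's. Plasmid A may still be more abundant, but the present data do not establish it.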